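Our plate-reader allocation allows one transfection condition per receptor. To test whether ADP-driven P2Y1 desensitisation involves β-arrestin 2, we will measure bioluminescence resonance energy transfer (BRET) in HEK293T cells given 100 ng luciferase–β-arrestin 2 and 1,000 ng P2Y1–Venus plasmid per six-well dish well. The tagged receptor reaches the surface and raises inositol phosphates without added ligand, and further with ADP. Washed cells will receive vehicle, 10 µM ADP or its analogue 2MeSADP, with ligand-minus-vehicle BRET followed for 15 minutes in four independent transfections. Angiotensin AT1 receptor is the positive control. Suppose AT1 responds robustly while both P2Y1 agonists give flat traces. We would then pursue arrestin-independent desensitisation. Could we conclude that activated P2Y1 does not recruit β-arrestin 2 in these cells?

A single transfection condition raises the question of whether the assay could detect recruitment at all. The tenfold plasmid excess favours acceptor over donor, which is the appropriate direction, and surface delivery and ADP responsiveness show that the tagged receptor functions. Both agonists should be effective at 10 µM, fifteen minutes covers typical recruitment, and four transfections provide reasonable replication. AT1 validates the arrestin construct and the instrument, although it cannot guarantee favourable donor–acceptor geometry at P2Y1.

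The more troubling observation is that P2Y1 raises inositol phosphates without added ligand. This could reflect intrinsic activity, but HEK293T cells also release adenine nucleotides, particularly when handled, and extracellular ATP is converted to ADP. Washing removes accumulated nucleotide while provoking fresh release. The vehicle wells therefore cannot be assumed to contain resting receptors, which may have been active throughout the expression period.

That matters because the readout subtracts vehicle. With abundant receptor and deliberately limited luciferase–arrestin, even a modest active fraction could engage much of the available donor before agonist is added. BRET would then be high in both groups and the difference flat, despite substantial recruitment. The further inositol phosphate response to ADP does not exclude this, since it shows spare signalling capacity without showing spare labelled arrestin. The second agonist faces the same ceiling, and AT1 would escape it because the cells are not expected to supply angiotensin. Raw BRET ratios alone would not settle the matter either, as random proximity to abundant Venus also raises the baseline.

Prior recruitment is only a possibility, but the reported basal activity makes it a concrete one, and it would reverse the interpretation. It can be tested by treating cells from the same transfection differently, so no additional transfection condition is required.

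Flat traces would thus show only that added agonist produces no further detectable BRET, and would not justify turning to arrestin-independent desensitisation. I would keep the transfection and make two additions. Culture a portion of the cells with apyrase, removing it just before stimulation so that it does not destroy the agonists, and include wells given a P2Y1 antagonist such as MRS2500, comparing unsubtracted ratios. A lowered baseline or a restored agonist response would point to recruitment that the original design had concealed.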